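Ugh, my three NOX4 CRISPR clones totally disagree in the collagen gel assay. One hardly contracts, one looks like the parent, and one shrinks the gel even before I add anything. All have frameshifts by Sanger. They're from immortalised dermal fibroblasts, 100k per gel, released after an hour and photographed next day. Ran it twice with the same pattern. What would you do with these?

I wouldn't attribute any of these phenotypes to NOX4 yet. My best bet is clonal variation, since single fibroblasts from one line can differ widely in contractility, and your repeat only shows that those differences are stable. Incomplete knockout comes next, followed by off-target or chromosomal changes.

I'd freeze all three and do the following:

1. Test edited pools, which is the quickest way to an answer. Use two independent guides separately, plus a non-targeting control, and aim for at least 80% frameshifts. Assay within a few passages, so that clonal differences average out.

2. Meanwhile, recheck every allele by amplicon sequencing. Sanger can miss a large deletion or a minor wild-type or in-frame allele, and immortalised lines may carry extra copies. Check that the cut hits an exon shared by the main isoforms, and don't rely on an unvalidated NOX4 antibody.

3. Compare each line with and without stimulus. Assuming you're adding TGF-β1, serum-starve overnight, use 2 to 5 ng/mL in low serum, and photograph at release, 24 and 48 hours. NOX4 loss should mainly blunt the induced contraction. Pretreating for 48 hours helps if the parental response is small.

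4. Check α-SMA and viable cell numbers. The spontaneous contractor may already be myofibroblast-like, and a few days in 10 µM SB431542 will show whether autocrine TGF-β signalling drives it. The weak one may simply be senescent or surviving poorly in collagen.

5. Rescue any clone you want to use, comparing NOX4 with a catalytically inactive version and empty vector. Keep expression modest, ideally inducible, because NOX4 is constitutively active. Restoration by active NOX4 alone would be strong evidence.

If the pools edit poorly, use two independent siRNAs and confirm knockdown after TGF-β1. If you need clones, compare at least three knockouts with as many control clones, treating each clone as one replicate.

Should well-edited pools contract normally, compare absolute H₂O₂ per mg protein in control and edited cells, with and without TGF-β1, before calling NOX4 dispensable. High, flat output suggests another source, possibly NOX1, whose expression can stay unchanged while its partner p22phox rises. This may not happen in dermal fibroblasts, so measure both and check whether NOX1 siRNA in the knockout lowers peroxide and contraction.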